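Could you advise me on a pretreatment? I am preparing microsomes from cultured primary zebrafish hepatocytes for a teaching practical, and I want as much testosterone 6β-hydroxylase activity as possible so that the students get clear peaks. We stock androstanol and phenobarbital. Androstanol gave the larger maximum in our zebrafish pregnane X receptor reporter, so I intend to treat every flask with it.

Try phenobarbital before committing the flasks. At millimolar doses it may give about twice androstanol's activity, even though fish lack the constitutive androstane receptor. Reporters roughly locate the effective concentrations but can misorder hepatocyte maxima, possibly because hepatocytes metabolize steroids. The evidence is limited, so run a small pilot first. Expose cells for 48 hours across each compound's active reporter range, bracketing 20 μM for androstanol and reaching 3 mM for phenobarbital. Include vehicle controls, check viability, and use whichever treatment gives the highest measured activity in healthy cells.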